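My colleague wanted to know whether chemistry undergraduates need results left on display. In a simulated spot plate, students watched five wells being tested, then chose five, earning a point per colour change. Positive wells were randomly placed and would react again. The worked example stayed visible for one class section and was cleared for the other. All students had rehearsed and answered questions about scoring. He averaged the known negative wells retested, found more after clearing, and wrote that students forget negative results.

The conclusion is premature. Clearing an example can make a minority of well-prepared adults duplicate it, negatives included. They recall every well's position, but raise the average just as widespread forgetting would.

He should return to individual records, drop all-positive examples, and label as copiers students who duplicated the full selection on half or more of their remaining plates. He should then compare copier rates between sections and show the difference with and without them. Substantial shrinkage would locate the effect in that subgroup, though it would not explain why they copied.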